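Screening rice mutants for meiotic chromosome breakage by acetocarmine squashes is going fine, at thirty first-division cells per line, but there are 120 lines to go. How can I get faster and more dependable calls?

I'd switch to two passes, scoring ten good cells per line first and saving the full count for suspects. Ten cells will catch a line with breakage in 30% of cells about 97% of the time, and classic repair mutants are far more severely affected. If you need defects as mild as 10%, keep your thirty, which gives about 96%.

Make those cells anaphase I or early telophase I, when fragments lag in the open and bridges show. Metaphase I can hide breaks, and univalents are easily mistaken for pieces. Send any line with a fragment, bridge or tangled metaphase to the second pass, and score 30 to 50 cells from each of two or three plants on coded slides. Include wild type in each batch to set the background, and fix your threshold beforehand, for example at three affected cells in thirty with a clean control.

Finding the stage usually takes longest. Collect panicles when the flag leaf collar is roughly level with the one below, adjusting for your variety. Fix them in fresh 3:1 ethanol and acetic acid for a day, then store them in 70% ethanol at 4°C. Squash one anther per spikelet and use the other five only if it is right, since they are nearly synchronous. Note the spikelet length that works, and go straight to that size next time.

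If the plants are flowering, iodine staining of pollen takes minutes and lets you prioritise, because serious breakage causes heavy sterility. Fix young tillers first so you don't miss meiosis. In segregating families, this also identifies which plants to squash, which matters because a fertile sibling gives you a false negative. Check about twelve plants per family to be reasonably sure of including a recessive homozygote.

For faint preparations, a trace of iron and gentle warming deepen the carmine. Use DAPI spreads for doubtful lines, as they show small fragments much better. If a sterile line shows only whole-looking univalents, check some anaphase II cells before calling it unbroken, since cohesion may hold pieces together until sisters separate, though that is uncertain in rice.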